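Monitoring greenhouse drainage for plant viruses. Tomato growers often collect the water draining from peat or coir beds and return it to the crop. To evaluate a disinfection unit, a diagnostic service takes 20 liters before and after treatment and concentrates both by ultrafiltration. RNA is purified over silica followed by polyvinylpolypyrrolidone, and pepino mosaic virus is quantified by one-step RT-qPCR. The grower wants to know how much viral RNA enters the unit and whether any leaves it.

Water that has drained through organic beds carries humic substances, which accumulate during filtration and may outlast purification. The customary answer is bovine serum albumin (BSA), but it can leave the suppression of RNA assays nearly untouched. The more important ingredient is T4 gene 32 protein (gp32), a binder of single-stranded nucleic acids that probably helps the reverse transcription stage. In strongly affected extracts it may advance the threshold cycle (Ct) by five or more, where BSA manages about one at most.

Formulate the reaction with 25 ng/µL gp32 and 400 ng/µL non-acetylated BSA. For one hundred 25 µL reactions, the master mix receives 6.25 µL of gp32 at 10 mg/mL and 50 µL of BSA at 20 mg/mL. Use it for the calibration curve too, and start at 5 µL of template per well. Betaine and GC-rich enhancers are unsuitable replacements because they can abolish amplification from RNA.

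Next, establish that the recipe suits this water and kit. It is a lightly tested starting point, and experience elsewhere is mixed. Seed pepino mosaic virus RNA into the most troublesome extracts and into clean water. Run four formulations (unsupplemented, BSA, gp32, and both) together on a plate, with three or more replicates. Since drainage may already contain plenty of virus, include unseeded extract and account for its contribution. Then calculate:

ΔCt = Ct in extract − Ct in water

Fold suppression ≈ (1 + E)^ΔCt

Here E is amplification efficiency expressed as a fraction. Retain the formulation with the fewest dropouts and lowest ΔCt.

In routine work, repeat the seeded control for every inlet and outlet sample. Clear treated water can still inhibit, and a surrogate's assay may understate the effect on the real target. When ΔCt remains above roughly two, purify further or dilute, then measure again, remembering that a tenfold dilution gives up about 3.3 cycles. An outlet sample that is negative but still inhibited must be reported as inconclusive.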